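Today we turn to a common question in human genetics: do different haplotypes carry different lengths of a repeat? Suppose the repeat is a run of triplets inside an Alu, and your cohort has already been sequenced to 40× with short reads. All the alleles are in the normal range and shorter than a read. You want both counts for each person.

You will be tempted to call the repeat from those reads. Yet for most people with longer alleles, the answer can differ from what long-read amplicons give, and a missed allele can look perfectly homozygous. That warning rests on one locus, so rates elsewhere may vary.

Get your SNP haplotypes from the short reads. Then amplify the repeat from unique flanks in everyone you compare, and sequence deeply with long reads. Stick to one basecalling model, and size a subset independently before trusting exact counts, because thousands of nanopore reads can share the same error.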